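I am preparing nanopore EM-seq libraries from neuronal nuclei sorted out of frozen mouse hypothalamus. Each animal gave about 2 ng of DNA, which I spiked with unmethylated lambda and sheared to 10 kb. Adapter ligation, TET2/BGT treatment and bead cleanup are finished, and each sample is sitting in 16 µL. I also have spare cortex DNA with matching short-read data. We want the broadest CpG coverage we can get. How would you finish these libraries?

Your 16 µL eluates are sized for the standard denaturation in 20% formamide at 85 °C, and that is the step I would replace. It works, but with so little long DNA it gives less library and tends to leave more duplicates. Heat damage is the likely reason. A strand must be continuous from adapter to adapter to amplify, so extra cycles cannot bring broken ones back.

1. Concentrate each whole eluate to 6.6 µL. Simply taking 6.6 µL would waste more than half your molecules. Next time, elute in that volume.
2. Pipette in 13.4 µL formamide to reach 20 µL at about 67%. Each percentage point takes roughly 0.6 °C off the melting temperature, which easily covers a five-degree drop.
3. Denature for 10 minutes at 80 °C and put the tubes on ice without delay.
4. Add the deamination reagents to a total of 100 µL and incubate as the kit directs. Do not clean up first or cut back the formamide. APOBEC handles the resulting 13.4%.
5. Purify the deaminated DNA and amplify it with a long-range polymerase that accepts uracil, such as KOD One.
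6. Size-select with 0.82–0.9 volumes of ProNex beads, then prepare for sequencing. A read N50 of about 5 kb is normal.
7. Verify conversion using lambda, since incomplete deamination overstates methylation. Neurons carry real non-CpG methylation, so those sites are a poor control here.

The evidence for these settings is limited, and they may not be optimal. Rehearse with 2 ng portions of cortex DNA under both conditions and equal PCR cycles, especially if your kit has a different enzyme formulation or smaller deamination volume. Downsample to a common depth, compare duplicates and CpG coverage, and check agreement with your short reads. Raw output can dip slightly even when the library contains more distinct molecules.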